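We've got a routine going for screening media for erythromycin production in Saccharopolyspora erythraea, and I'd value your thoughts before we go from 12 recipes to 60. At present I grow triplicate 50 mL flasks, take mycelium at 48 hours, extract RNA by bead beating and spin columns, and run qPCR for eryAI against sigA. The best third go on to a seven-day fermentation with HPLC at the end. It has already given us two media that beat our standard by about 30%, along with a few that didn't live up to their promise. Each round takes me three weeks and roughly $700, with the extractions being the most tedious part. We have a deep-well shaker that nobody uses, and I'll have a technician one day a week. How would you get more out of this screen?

I'd drop the qPCR and screen directly for erythromycin in the deep-well shaker. One transcript at 48 hours misses precursor supply and how long production lasts, which may explain your disappointments, and you could be discarding winners too.

Use 24-square-well plates with about 2.5 mL per well, inoculated from one well-dispersed seed culture. Sixty recipes in triplicate fit on nine plates, with your standard in triplicate on each. Randomize positions, use sandwich covers and humidity, and weigh the plates to track evaporation. A glass bead or two per well helps limit clumping.

At day seven, assay diluted supernatants by agar diffusion against Kocuria rhizophila, with erythromycin standards and uninoculated medium blanks. Run HPLC on the top ten to check erythromycin A specifically, then confirm the best five in flasks. If HPLC time is cheap, skip the bioassay and inject one pooled sample per recipe. Your technician could harvest one round and inoculate the next on the same day each week.

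First, run your existing 12 recipes in plates and check that your two winners still beat the standard. If they don't, reduce the fill volume to improve aeration, or fall back on single flasks with HPLC and replicate only the leaders.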